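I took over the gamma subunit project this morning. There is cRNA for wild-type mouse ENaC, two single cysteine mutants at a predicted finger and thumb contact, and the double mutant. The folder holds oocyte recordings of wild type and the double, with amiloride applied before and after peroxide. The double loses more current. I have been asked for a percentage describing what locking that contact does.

Above all, I need to see what peroxide does to each single mutant. One unpaired cysteine can be enough for strong inhibition that DTT won't reverse, perhaps through overoxidation. Wild type lacks that cysteine, so dividing by it would count the damage as locking. I'll put all four constructs through everything.

My peroxide run will be 0.045% for three minutes, a minute of wash, then two minutes of 10 mM DTT. If either single drops further than wild type and stays down, the folder's comparison probably overstates the effect.

Before oxidizing anything, I'll give separate oocytes 10 mM DTT for two to five minutes. If only the double responds, it may already be bonded, and I'll reduce and wash it before trying oxidants.

Then I want a way to link the pair that leaves the controls alone. Fresh oocytes will get 1 µM copper sulfate for about 40 seconds, a wash, and one minute of 10 mM DTT. Wild type goes first, since copper sensitivity differs among species and this recipe rests on a single pair. I'll believe in a link if only the double changes, the change holds through washing, and DTT undoes it.

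For each reagent, my R is amiloride-sensitive current after divided by before. Without a link, independent effects would give R_expected = R_single1 × R_single2 / R_wildtype, so the link accounts for 1 − R_double / R_expected. That is only approximate, because both reactions consume the same thiols. I won't trust a big peroxide correction until I've compared it with copper.

The percentage I hand over will come from the reagent with the quietest controls, though peroxide is fine if both singles track wild type. I'll label it whole-cell inhibition, as I don't know the fractions linked. I also won't claim that copper made a disulfide, because DTT could equally be removing a bridging copper ion.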